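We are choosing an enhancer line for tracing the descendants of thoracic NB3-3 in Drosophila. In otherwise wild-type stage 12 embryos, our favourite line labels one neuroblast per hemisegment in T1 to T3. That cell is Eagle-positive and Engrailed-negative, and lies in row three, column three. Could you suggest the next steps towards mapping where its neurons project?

Lines are usually validated by Eagle and position, but in the thorax that selects the wrong cell. Thoracic hemisegments have five Eagle-positive neuroblasts, one more than the classical four, and the extra one, provisionally NB3-4, occupies your position.

Before tracing, stain the line for Eagle, Engrailed and Msh. Among Eagle-positive, Engrailed-negative neuroblasts, NB3-3 alone lacks Msh. If your labelled cell has Msh, choose a line marking its Msh-negative lateral neighbour instead. This assignment has limited support so far, so confirm NB3-3 with Ems antibody.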